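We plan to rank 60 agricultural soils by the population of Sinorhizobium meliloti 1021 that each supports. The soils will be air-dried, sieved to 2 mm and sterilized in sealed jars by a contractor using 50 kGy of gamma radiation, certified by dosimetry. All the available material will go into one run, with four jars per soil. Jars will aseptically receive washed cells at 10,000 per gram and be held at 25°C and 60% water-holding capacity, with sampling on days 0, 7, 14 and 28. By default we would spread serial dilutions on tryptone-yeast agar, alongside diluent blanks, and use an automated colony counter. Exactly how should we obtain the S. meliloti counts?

Your counts need to represent living S. meliloti and nothing else. Plating suits that better than qPCR, which would also detect DNA from dead cells, but tryptone-yeast agar grows many soil bacteria, and an automated counter will not reliably tell them apart. The default therefore depends on all 60 soils staying free of other organisms for four weeks.

A dose of 50 kGy usually achieves that, but dosimetry certifies only the dose. Air-drying also makes microbes harder to kill, because it reduces damage from water radiolysis and favours resistant, dormant forms. Irradiation then leaves dead biomass as food, so a few survivors in a moist jar at 25°C could rival your inoculum within days. Survival would probably vary among soils, distorting the ranking, while your diluent blanks stayed clean. You would have no soil left for a repeat.

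Fortunately, strain 1021 carries chromosomal streptomycin resistance, which is stable without selection and should cost little in plating recovery. Selecting for it would exclude most survivors from the counts, although it would not prevent competition in the jars. The nutrient release will also affect growth, but no counting method can undo that, and it simply means your ranking applies to irradiated soils.

The risk of counting survivors as rhizobia is credible enough to change the medium. At each date, suspend a weighed sample in sterile saline, shake for a fixed time, and spread tenfold dilutions on tryptone-yeast agar with its usual calcium chloride plus streptomycin at 200 µg/mL. Incubate at 28 to 30°C for three to four days, count plates with 30 to 300 colonies, and report CFU per gram of dry soil. Before inoculating, also withdraw a few grams of each soil aseptically, incubate them moist alongside the jars, and plate them on day 28 with and without streptomycin. That will flag soils whose rank could reflect resistant contaminants or competition.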